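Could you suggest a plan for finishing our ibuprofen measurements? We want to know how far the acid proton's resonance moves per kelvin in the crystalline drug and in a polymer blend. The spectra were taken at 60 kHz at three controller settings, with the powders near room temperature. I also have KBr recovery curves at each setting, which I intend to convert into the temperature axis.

Treat that axis as provisional. Bromine T1 changes only about 0.5% per kelvin here. It can sit some 10 K from the bromine shift reading and exaggerate your interval by half while tracking the controller, flattening your slopes by a third.

Repeat all three settings with unchanged spinning and gas flows, and obtain three temperatures in kelvin:

- Sealed neat methanol gives T = 409.0 − 36.54Δ − 21.85Δ² between about 180 and 330 K, with Δ its peak separation in ppm.
- The drift-corrected ⁷⁹Br shift in ppm gives T = T_ref − (δ − δ_ref)/0.025, anchored at a known temperature while spinning slowly.
- The recovery time in seconds gives T through T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶.

Examine offsets and intervals separately. Use methanol if either KBr interval matches it within 1–2 K, leaving any outlier out of the scale but reporting it. Failing that, publish the range of slopes. Not every laboratory sees this disagreement, so test for it before correcting anything.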